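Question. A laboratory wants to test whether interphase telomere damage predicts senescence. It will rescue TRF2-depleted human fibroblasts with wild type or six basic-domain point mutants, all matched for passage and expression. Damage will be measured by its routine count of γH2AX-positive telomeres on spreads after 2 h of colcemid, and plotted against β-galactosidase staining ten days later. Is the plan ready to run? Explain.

Model answer. Unequal culture age could confound a senescence experiment, but these lines are matched for passage. The weakness is that damage at one stage is read at a later one, on the assumption that none arises in between. Such a proxy depends on the interval being shorter than the time that new damage takes to appear. If the experimental variable changes that time, the proxy measures different things in different samples.

Here the interval is up to 2 h of arrest, and mitotic deprotection normally needs about four. However, one substitution in TRF2 can apparently hasten it. Such an allele would be plotted as heavily damaged in interphase even though its foci arose in colcemid. If the untreated culture kept growing, the laboratory might wrongly decide that interphase damage predicts senescence poorly. Which of the six behave this way cannot be known beforehand.

The plan therefore needs a direct interphase count for every allele. About 45 untreated nuclei per line should be scored in each of three biological replicates. Control and knockdown-plus-vector lines must be included, because a negative result is informative only if knockdown raises foci and wild type suppresses them. Senescence should then be plotted against each mutant's nuclear excess over wild type. The spreads are analysed separately, and a 2 h excess with no nuclear excess is recorded as accelerated mitotic deprotection.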